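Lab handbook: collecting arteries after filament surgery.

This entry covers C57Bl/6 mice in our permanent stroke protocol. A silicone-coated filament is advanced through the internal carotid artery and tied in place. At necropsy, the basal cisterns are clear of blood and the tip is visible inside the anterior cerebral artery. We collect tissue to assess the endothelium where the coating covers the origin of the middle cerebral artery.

Take the usual block around the bifurcation. Collection must begin at the carotid canal when the aim is to find a filament perforation, because in C57Bl/6 mice the tear usually appears to lie near the sharp proximal bend of the intracranial carotid. In these animals, the tip lies inside the anterior cerebral artery and there is no bleed. The filament has passed the bend within the lumen, and the target is in plain view.

1. Photograph the filament in position, so that sections can be matched to the coated length.
2. Cut the carotid and filament together below the bifurcation before lifting the brain, since pulling would scrape the endothelium.
3. Fix and trim the bifurcation with short lengths of both branches, which preserves the contact zone and its orientation.
4. Take the same block from the opposite side, to help distinguish processing damage from filament injury.
5. Section serially through the middle cerebral origin and score coded slides at matching levels, so that position and expectation do not bias the comparison.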